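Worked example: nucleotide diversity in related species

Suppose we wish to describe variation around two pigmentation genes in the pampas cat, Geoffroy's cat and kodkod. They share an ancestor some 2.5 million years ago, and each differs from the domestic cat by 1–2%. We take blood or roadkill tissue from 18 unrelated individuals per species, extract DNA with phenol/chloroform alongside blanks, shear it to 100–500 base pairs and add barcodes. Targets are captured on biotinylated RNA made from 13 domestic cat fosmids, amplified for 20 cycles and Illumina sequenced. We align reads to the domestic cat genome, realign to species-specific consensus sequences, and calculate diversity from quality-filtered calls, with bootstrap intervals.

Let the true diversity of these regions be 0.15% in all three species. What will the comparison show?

The first place you could lose an allele is at capture, because the baits come from another species. Long RNA baits, however, tolerate mismatches well beyond 1–2%. Most of that divergence is also shared by both alleles in an individual, which will usually differ from each other by no more than one base per fragment. That is too little to cause much selective loss. The same reasoning applies to alignment, and your species-specific realignment reduces any remaining reference bias.

Roadkill DNA could yield few distinct molecules, and 20 amplification cycles could then make thin coverage look deep, so that some heterozygotes are called homozygous. To distort the comparison, this would have to affect many samples, mainly in one species. Moderate degradation matters little when you are shearing to 100–500 base pairs anyway, and ordinary duplicate removal and depth filtering deal with poor libraries. Scattered polymerase errors should rarely pass as genotypes, compared with a true signal of one difference per 670 bases or so.

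Finally, repeats and poorly covered stretches will be left behind. Provided you divide by the callable sites, including invariant ones, this mainly reduces the length surveyed.

You should find diversity close to 0.15% in all three species, with small sampling differences and bootstrap intervals that will most likely overlap. Fixed differences from the domestic cat do not contribute to diversity within a species, so the comparison should correctly show similar levels of variation.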